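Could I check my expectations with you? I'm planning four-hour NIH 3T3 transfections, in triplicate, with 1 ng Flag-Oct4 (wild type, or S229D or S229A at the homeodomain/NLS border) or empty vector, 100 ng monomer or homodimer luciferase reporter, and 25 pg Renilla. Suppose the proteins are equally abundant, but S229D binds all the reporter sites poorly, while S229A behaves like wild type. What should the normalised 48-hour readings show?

The position of S229 catches my eye, because it sits right beside the basic stretch that directs Oct4 into the nucleus. An aspartate there could conceivably weaken import, and equal total protein wouldn't reveal that. Would it change your prediction, though? You've stipulated that S229D binds these sites poorly, so it will activate poorly even if all of it reaches the nucleus. Any import defect would push the same way, towards the same empty-vector floor. And S229A behaves like wild type, so there's no hidden defect to allow for there. Localisation doesn't alter the expected pattern.

Next I'd think about the baseline. NIH 3T3 cells have essentially no endogenous Oct4, so empty vector gives you each reporter's basal activity. Monomer and homodimer sites don't need Sox2 as a binding partner, so transfected Oct4 should be enough. One nanogram is a modest dose, which helps, since you're less likely to drive a weak binder onto DNA by sheer excess or to squelch the wild-type response.

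I'd divide firefly by Renilla in each well, then express that ratio relative to empty vector for the same reporter. The two reporters may have different basal activities and different fold inductions, and I couldn't put a reliable number on either from the design alone.

So on both reporters, wild type should raise the normalised signal above empty vector, and S229A should give about the same increase. S229D should be well below both, at or near the empty-vector value of one, with any remaining activation depending on how much binding it retains. Since its defect applies to all the sites, I'd expect it to lose activity on the monomer and homodimer reporters alike, with neither selectively spared.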